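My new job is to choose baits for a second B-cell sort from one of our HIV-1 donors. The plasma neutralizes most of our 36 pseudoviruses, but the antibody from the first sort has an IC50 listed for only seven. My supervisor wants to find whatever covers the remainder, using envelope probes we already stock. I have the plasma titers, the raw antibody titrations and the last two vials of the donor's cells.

The usual move is to pick baits from plasma-sensitive strains that lack an antibody IC50, but that treats every missing IC50 as resistance. A curve that settles at 40% has no IC50 at any dose, although the antibody clearly acts on that virus. I could spend our last cells chasing a second specificity that doesn't exist.

So I'll start with the raw curves, fitting inhibition as y = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a free plateau T. If responding curves approach 100%, IC50 stands. If several flatten near or below 50%, I'll rescore all 36 at absolute IC20, which is m × [20/(T − 20)]^(1/h). A sensitive virus must have T above 20 and reach 20% within the tested range, reproducibly and dose-dependently.

That threshold needs controls on the same panel at the same concentrations. An irrelevant antibody should give no IC20 values, and weak neutralizers shouldn't turn broad. If noise crosses 20%, I'll raise the cutoff above the scatter, without looking at what best fits the plasma.

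Next I'll compare the calls with plasma ID50 above 100 and calculate Spearman's correlation between IC20 and ID50, tying resistant strains as least potent. My supervisor gets each strain's maximum inhibition, plus breadth at IC20, IC50 and IC80. I'll also check whether existing epitope mutants that resist the antibody lose plasma sensitivity.

Only then can I choose baits. Good overlap, a strong negative correlation and matching mutants would send me after the same epitope. An antibody stuck below 50% can't itself produce the plasma ID50, so stronger relatives would be a likely explanation, though I might not recover any. Plasma-sensitive strains still resistant at IC20 are the better candidates for finding another specificity. The 20% cutoff rests on thin evidence, so the controls come before any thawing.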